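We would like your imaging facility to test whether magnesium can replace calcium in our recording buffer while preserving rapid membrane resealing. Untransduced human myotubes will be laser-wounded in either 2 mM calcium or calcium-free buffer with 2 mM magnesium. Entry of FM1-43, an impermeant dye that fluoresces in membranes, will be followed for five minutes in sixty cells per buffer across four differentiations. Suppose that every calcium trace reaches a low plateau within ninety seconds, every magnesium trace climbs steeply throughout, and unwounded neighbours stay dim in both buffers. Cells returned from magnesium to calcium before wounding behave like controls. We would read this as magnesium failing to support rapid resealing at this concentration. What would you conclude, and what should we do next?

Continued dye entry suggests an open wound, but I should ask whether changing the buffer could brighten these cells some other way. FM1-43 is a cationic dye that can enter by endocytosis or through certain channels, and removing calcium can open large pores or make membranes leaky. Those routes should also brighten unwounded neighbours, however, and they stay dim. That also argues against general damage from the dye or the imaging light.

Could the ions alter the dye's brightness or binding? Divalent cations screen membrane charge, and calcium and magnesium do not do so identically. Yet both are at 2 mM, and a modest binding difference would mainly rescale the signal. It would hardly turn a plateau within ninety seconds into a steep five-minute climb.

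Calcium-free buffer might instead have harmed the myotubes or loosened their attachment. Cells returned to calcium behave like controls, so lasting damage does not fit. A reversible tendency to suffer larger wounds remains conceivable, but even that would mean this buffer fails to preserve resealing after the same insult, which is the practical question.

Magnesium could also compete with residual calcium, rather than simply being inert. That would alter the mechanism, but the proposed reading claims only that magnesium fails to support rapid resealing at this concentration. Any help from trace calcium or internal stores was evidently insufficient, so adding a chelator would not change the decision. The cells are untransduced, leaving no introduced sensor to buffer calcium or disturb repair, and complete separation across sixty cells per buffer and four differentiations makes chance or one poor culture implausible.

None of these alternatives overturns the interpretation, which also fits what I know of repair proteins such as annexins and dysferlin, whose membrane binding depends on calcium. I am very confident that 2 mM magnesium without calcium does not support rapid resealing in these myotubes under this wounding protocol. They should report that result and keep 2 mM calcium in the recording buffer, with no further experiment needed.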